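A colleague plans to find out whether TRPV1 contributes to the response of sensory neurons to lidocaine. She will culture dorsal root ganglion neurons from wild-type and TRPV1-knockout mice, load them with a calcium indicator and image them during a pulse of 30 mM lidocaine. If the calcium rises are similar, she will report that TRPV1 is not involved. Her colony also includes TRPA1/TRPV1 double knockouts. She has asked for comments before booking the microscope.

The plan is likely to give a false negative. At 30 mM, lidocaine produces a calcium signal that includes a component needing neither TRPV1 nor TRPA1. Imaging at that concentration distinguishes TRPA1 knockouts and double knockouts from wild type, but it misses loss of TRPV1 alone, which is exactly her comparison. Patch clamp detects that loss at the same concentration, so similar calcium traces would not show that the channel is idle.

I suggest the following changes.

1. Replace the single concentration with a pilot series, for example 3, 10, 20 and 30 mM. For CGRP release from sciatic nerve, 10 mM separates the genotypes well and 30 mM does not. That makes 10 mM worth including, although the best value for imaging could lie elsewhere.

2. Prepare wild-type, TRPV1-knockout and double-knockout cultures in parallel, with several animals for each. Adjust all solutions to the same pH.

3. Give each coverslip one concentration for a fixed time. Subtract each cell's preceding baseline and average the responses by animal.

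4. Plot response against concentration for every genotype. The double knockouts show how much signal arises without either channel. Distrust any concentration at which they respond strongly, or at which the wild-type response is smaller than at a lower dose.

5. Choose the concentration with the clearest gap between wild type and TRPV1 knockout, relative to the variation among animals. This choice matters more than the brightness of the response. Confirm the gap in fresh cultures.

6. If no concentration separates those two genotypes, record whole-cell currents at 30 mM before drawing any conclusion about TRPV1.

She should book the microscope for the concentration series first, and let its outcome set the dose for the main experiment.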